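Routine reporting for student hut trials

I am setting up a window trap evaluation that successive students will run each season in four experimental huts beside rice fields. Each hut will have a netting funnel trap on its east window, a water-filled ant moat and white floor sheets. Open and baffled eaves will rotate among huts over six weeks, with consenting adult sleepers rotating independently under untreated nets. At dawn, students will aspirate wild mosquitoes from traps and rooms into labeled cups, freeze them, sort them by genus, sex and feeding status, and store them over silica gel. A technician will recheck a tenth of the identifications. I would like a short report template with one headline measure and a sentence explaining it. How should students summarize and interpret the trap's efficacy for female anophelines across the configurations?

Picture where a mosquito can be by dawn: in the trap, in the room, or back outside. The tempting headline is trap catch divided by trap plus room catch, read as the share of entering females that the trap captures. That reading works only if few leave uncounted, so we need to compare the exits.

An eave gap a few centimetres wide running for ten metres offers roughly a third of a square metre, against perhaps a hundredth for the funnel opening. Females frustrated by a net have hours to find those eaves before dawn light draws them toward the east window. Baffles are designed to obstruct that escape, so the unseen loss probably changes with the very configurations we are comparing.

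Dawn collections cannot recover that loss, so we cannot claim a share of entrants. But the eaves are also the entrance. What if baffles hinder mosquitoes coming in? Suppose, for illustration, that open huts average 10 females in the trap and 10 in the room, while baffled huts average 10 and 4. The share climbs from 50 to 71 percent, and students report diversion into a trap that caught nothing extra.

The planned controls would not expose this. Rotation balances huts and sleepers, but an effect on entry travels with the baffles. Moats, sheets and rechecked identifications only improve the count of mosquitoes present, and a significance test on the share cannot say which count moved. The effect of baffles varies between settings, so students must check their own counts each season.

We should headline female anophelines trapped per hut-night, with room and total counts alongside, giving baffled-to-open ratios and confidence intervals that allow for hut, sleeper and date. The sentence can read: “Traps caught X per hut-night with baffles and Y with open eaves, while rooms held A and B; a higher trap catch with a steady or larger total is consistent with diversion, whereas a lower room count alone shows no gain in capture and may reflect restricted entry, which was not measured.”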